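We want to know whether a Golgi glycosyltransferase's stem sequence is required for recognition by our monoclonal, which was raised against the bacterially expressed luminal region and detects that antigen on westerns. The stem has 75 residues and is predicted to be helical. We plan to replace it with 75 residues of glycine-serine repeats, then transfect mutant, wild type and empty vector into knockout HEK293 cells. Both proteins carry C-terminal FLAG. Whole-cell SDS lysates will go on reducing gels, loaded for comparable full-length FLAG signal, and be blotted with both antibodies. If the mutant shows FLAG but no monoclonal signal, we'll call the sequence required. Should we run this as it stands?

I'm wondering how the mutant could show FLAG but no monoclonal signal if the stem were irrelevant to binding. Replacing a helix with a flexible linker could misfold or mislocalize the enzyme, but whole-cell SDS lysis and reducing gels largely remove folding and location from the comparison. Lower expression is handled by matching FLAG. Golgi enzymes are often cleaved in the stem, but matching the full-length band means a tagged fragment won't be mistaken for intact protein.

Glycosylation survives denaturation, so it deserves more thought. Serines next to glycines can acquire xylose and sometimes glycosaminoglycan chains in the secretory pathway. Long chains would move that material out of the band being compared, while small sugars on the linker are unlikely to hide a distant epitope on an unfolded protein. Altered glycosylation elsewhere would have to mask nearly every mutant molecule, including newly made ones, which also seems unlikely.

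Conversely, the epitope could be present yet invisible even in wild type, since the immunogen was bacterial and the mammalian protein may carry sugars over it. The wild-type lane tests that directly, and nobody would interpret a blank mutant beside a blank wild type. The knockout background and empty vector exclude endogenous enzyme or a cross-reacting band posing as retained binding.

An epitope straddling the replacement boundary would also be lost, but then stem residues really are required. The proposed claim covers that case, since it doesn't say the whole epitope lies within the stem.

I see no likely route to a wrong call that these controls leave open, so I would run it as it stands. Monoclonal signal in wild type and none in the mutant, at comparable full-length FLAG, would be good evidence that the stem sequence is required for recognition on westerns.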